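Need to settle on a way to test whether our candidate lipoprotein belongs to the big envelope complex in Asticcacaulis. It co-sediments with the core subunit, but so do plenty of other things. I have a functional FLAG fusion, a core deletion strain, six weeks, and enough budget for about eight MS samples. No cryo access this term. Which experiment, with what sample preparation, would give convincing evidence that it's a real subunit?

Do quantitative FLAG pulldowns with MS: three tagged, three tagged in the core deletion, and two untagged controls, all independent cultures. Start building the tagged deletion now.

Solubilise washed membranes at 5 mg/mL in 1% DDM for an hour, and clear at 100,000 g for 15 minutes to remove vesicles. Bind to anti-FLAG, wash in 150 mM NaCl with 0.03% DDM, and elute with FLAG peptide. Pilot by blot, checking that the bait survives without the core. If the association is lost, try LMNG or DSP crosslinking. Peptidoglycan fragments may tether unrelated proteins together, so also check that the association survives digesting the extract before clearing (0.5 mg/mL lysozyme, 5 mM EDTA, 15 minutes, 37 °C).

A real subunit should enrich the core and its partners, with those partners lost in the deletion. Clinch it by blue native PAGE and FLAG blotting, which should show a complex-sized band that disappears without the core.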